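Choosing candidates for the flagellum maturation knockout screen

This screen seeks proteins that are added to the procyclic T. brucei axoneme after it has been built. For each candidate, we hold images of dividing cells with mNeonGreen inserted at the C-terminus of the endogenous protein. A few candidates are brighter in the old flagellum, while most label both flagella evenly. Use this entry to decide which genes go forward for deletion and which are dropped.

1. Mark evenly labelled candidates as unresolved. A C-terminal tag can erase old-flagellum enrichment without spoiling localisation, so dropping them could discard the very proteins we want. How often this happens is unknown.
2. Retag each at the N-terminus with mNeonGreen before rejecting it, preserving its 3′ untranslated region. This is the decisive step, because the original construct replaces that regulatory region and may also obstruct protein interactions.
3. In cells with two flagella, divide the posterior (new) flagellum's background-corrected signal per unit length by the anterior (old) one's. Plot the result against new flagellum length for each construct, since pooling growth stages can hide a delay.
4. Drop candidates whose ratios stay near one with both tags, because agreement supports loading during construction.
5. Advance candidates that favour the old flagellum with both tags, because that is the pattern expected of late addition.
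6. Keep discordant candidates provisionally, especially those favouring the old flagellum only when tagged N-terminally. Check them by antibody staining of wild-type cells, since either fusion may misbehave.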